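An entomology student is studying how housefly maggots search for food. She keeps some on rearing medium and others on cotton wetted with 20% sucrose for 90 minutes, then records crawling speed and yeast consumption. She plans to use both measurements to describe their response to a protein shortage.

Concentrated sugar can create thirst while withholding protein: Drosophila larvae treated this way drink about twofold more.

Would greater yeast consumption explain faster crawling? No. In Drosophila, water alone normalizes crawling although protein is still missing.

What should she do? She should give treated maggots water for 15 minutes, then compare each behavior, plus drinking, with fed maggots and those remaining on sucrose. Any behavior that recovers implicates water balance.

Can she assume houseflies respond alike? No. The evidence comes from Drosophila larvae, so she must check both recovery and its timing herself.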